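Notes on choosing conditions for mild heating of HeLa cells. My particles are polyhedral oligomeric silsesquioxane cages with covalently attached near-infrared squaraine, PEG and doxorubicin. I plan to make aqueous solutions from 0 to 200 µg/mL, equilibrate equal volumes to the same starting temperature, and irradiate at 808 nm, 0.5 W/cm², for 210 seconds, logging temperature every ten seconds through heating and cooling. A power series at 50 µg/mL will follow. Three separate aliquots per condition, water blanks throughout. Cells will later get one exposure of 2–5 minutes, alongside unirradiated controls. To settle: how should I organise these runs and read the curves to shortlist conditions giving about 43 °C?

I'll start with a rough heat budget. A 0.32 cm² well receives 0.16 W, and 200 µL of water needs about 0.84 J per degree. If half the light becomes heat, the initial rise is around 6 °C per minute. Heat loss probably has a time constant of a few minutes, so 210 seconds may not reach a plateau. Higher concentrations will give diminishing returns once most light is absorbed.

Could the dye fade fast enough to matter? Losing a tenth of the absorbed power would cost at most about 0.6 °C of a six-degree rise. Much greater loss seems unlikely in one short, mild exposure, and fresh aliquots would reproduce any modest fading, just as the cells get fresh particles. Comparing absorbance before and after is enough to check.

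I also need the curves to transfer to culture, since reaching 43 °C from room temperature takes about three times the rise needed from 37 °C. I'd therefore match the plate, volume, beam size, surroundings and starting temperature to the cell experiment.

I'll run the concentration series and then the power series as planned, using a fresh aliquot each time. I'll plot both actual temperature and rise above the water blank, using the cooling curves to estimate heat loss. I'll shortlist conditions that enter 42–44 °C with a shallow slope, noting the time spent there. Then I'll confirm the best two or three in culture medium for the full intended exposure, particularly if it exceeds 210 seconds.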